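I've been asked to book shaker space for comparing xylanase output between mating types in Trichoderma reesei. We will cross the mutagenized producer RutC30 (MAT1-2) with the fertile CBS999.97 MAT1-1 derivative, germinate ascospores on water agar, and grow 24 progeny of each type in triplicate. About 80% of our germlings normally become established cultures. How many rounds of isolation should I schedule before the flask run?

Stray parental conidia would be most people's worry, but they barely develop on water agar.

What my calendar really rests on is the makeup of the living offspring of a heavily mutated parent. Damaged or rearranged chromosomes can kill some meiotic products, so an allele that enters half the spores may reach far fewer cultures, however fairly I pick.

That is probably why MAT1-2 runs short in this cross. If I purified 48 isolates, I'd have about 13 of that type, and the shakers would stand idle while I went back for more. Extra flasks of those 13 wouldn't replace independent progeny.

These parents give roughly 27% MAT1-2 among viable offspring. Its reported enrichment in high secretors is relative to that figure, so the overall frequency is the one to schedule from. For 24 strains, I need 117 typed isolates for 95% assurance, or 144 if I cautiously use 0.22. I'll schedule one large round of 180 germlings to allow for establishment losses, clearing each plate completely, and book the flasks for after typing against both testers.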